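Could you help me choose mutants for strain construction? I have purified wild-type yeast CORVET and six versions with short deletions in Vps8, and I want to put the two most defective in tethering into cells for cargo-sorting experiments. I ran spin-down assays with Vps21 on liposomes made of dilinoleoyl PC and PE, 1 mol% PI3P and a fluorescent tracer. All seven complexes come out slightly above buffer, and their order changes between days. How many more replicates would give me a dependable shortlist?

More replicates will not help much while the wild type barely tethers. Your membranes are probably holding every complex near background, which hides any real defects. I would proceed as follows.

1. Raise PI3P tenfold and restore the full vacuole-mimic background. You need both changes, since CORVET tethers poorly on PC/PE even with abundant PI3P. In mol%, use 10 long-chain PI3P, 18 soy PI, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE, plus dilinoleoyl PC, PE, PS and PA at 37.6, 18, 4.4 and 2, respectively.
2. Establish that the wild type now stands well clear of no-CORVET and no-Rab samples. The PI3P level is only roughly defined, so titrate to 10 mol% or beyond if you can afford it, keeping PC plus PI3P at 47.6 mol%.
3. Reassay all seven complexes on a shared liposome batch. Calculate 1 − (supernatant fluorescence / pre-spin fluorescence), subtract the buffer value, and express each mutant relative to wild type.
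4. Use the scatter in those measurements to set your replicate number, then choose your two mutants. Disregard the present ranking.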